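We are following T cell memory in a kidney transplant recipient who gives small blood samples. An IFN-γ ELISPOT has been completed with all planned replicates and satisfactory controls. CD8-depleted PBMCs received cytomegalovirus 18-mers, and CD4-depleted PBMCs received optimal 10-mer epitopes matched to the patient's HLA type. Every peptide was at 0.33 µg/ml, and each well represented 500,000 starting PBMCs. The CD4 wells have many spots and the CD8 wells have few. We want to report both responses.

A spot forms when a T cell meets enough peptide bound to HLA. The count therefore depends on both the number of specific cells and how efficiently their epitope is displayed.

Class II molecules can bind an 18-mer directly, but class I molecules generally need a shorter fragment. CD8 responses to 18-mers can thus disappear at 0.33 µg/ml. A screen using long peptides for both subsets calls for about 3.3 µg/ml in CD8 wells, whether the cells are bead-bound or free, and a tenth of that in CD4 wells.

Our CD8 wells, however, received optimal 10-mers. These need no trimming and generally remain active at the low dose, so the reason for using two concentrations is absent. The CD4 cells were unbound and received a dose suited to 18-mers. Every planned well was also filled, so the two depletions cost no information.

The ordinary calculation therefore holds. For each subset, the response equals mean peptide-well spots minus mean negative-control spots, per 500,000 starting PBMCs. Apply the usual positivity threshold and report the CD8 response to these epitopes as the smaller one.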